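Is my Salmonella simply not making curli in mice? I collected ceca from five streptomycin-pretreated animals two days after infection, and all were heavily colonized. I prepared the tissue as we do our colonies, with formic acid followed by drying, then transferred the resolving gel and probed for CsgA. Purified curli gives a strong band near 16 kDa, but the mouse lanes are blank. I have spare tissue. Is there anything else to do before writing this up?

Give the spare tissue three rounds of acid treatment, and blot the wells too. Tissue curli can withstand one round and stay in the well, even when your purified standard dissociates.

For each round, disperse the washed, SDS-insoluble pellet from 50 mg of tissue in 500 µL of fresh 90% formic acid in a hood, freeze for 1 hour at −80°C, and lyophilize for 24 hours in acid-compatible equipment. Look for monomer and dimer, with uninfected tissue as a specificity control. Three rounds aren't proven complete, so treat further if only the wells stain.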